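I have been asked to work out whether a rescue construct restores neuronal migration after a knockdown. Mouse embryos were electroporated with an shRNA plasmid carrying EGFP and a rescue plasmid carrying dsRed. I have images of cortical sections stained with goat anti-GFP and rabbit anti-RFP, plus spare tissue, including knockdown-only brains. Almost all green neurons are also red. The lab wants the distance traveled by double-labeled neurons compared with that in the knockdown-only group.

My comparison depends on red meaning that the rescue plasmid is present. Some rabbit anti-RFP antibodies also recognize EGFP, which would put unrescued neurons in my rescue group and make a working construct look weak. Before measuring distances, I will give knockdown-only sections the identical full stain and imaging. If their green neurons turn red, and omitting anti-RFP removes that signal, the antibody is responsible. I will then restain with a replacement that leaves EGFP-only cells negative while detecting dsRed-only cells, reassign the neurons, and only then compare migration.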